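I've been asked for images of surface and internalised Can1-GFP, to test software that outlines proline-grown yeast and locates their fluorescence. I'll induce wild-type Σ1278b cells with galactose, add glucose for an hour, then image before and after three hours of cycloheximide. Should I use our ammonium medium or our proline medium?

The obvious worry is that blocking translation will leave nothing to see, but the Can1-GFP is made well before the drug arrives.

What gives me pause is that I'm recording a destination without seeing the route. When two routes end in the same place, either can cover for the other and be mistaken for it. Mammalian cells lacking the sorting factor AP-1 still empty their Golgi on time, because cargo escapes through tubules. Likewise, cycloheximide internalises Can1 on proline even without the adaptors Art1 and Bul1/2. To identify adaptors, I would need ammonium without arginine, lysine or histidine, where the response requires Bul1/2.

But that can only mislead me if I ask what moved the protein. The software asks where it is, and any route will do. Proline also gives me the cells that the software is meant for. I'll use proline, add 50 µg/mL cycloheximide, and take the images as planned.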